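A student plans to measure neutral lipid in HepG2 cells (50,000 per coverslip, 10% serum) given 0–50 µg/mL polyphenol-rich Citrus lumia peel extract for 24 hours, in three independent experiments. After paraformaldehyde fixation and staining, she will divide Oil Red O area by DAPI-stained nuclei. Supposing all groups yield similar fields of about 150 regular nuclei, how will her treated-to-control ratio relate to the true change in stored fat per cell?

My first thought is whether the extract could be harming the cells, since injury can either raise or lower lipid staining, and detachment would leave a selected set of survivors. To distort a per-cell average substantially, though, damage would have to affect a sizeable share of the population, and I would expect sparser fields or shrunken, fragmented nuclei after 24 hours. Similar fields of about 150 regular nuclei argue against that. They don't exclude subtle metabolic stress, but even fat gained or lost through stress would be a real change in stored fat. They also mean that the denominator is unlikely to create a difference.

Next I wonder whether the extract could contribute to the stain. Citrus peel contains oils and pigments, but 50 µg/mL of a mainly polyphenolic extract is a small load, and much of it leaves with the medium and washes. It would have to form red, droplet-like deposits rivalling the cells' own droplets to matter, which seems unlikely. Oil Red O partitions into neutral lipid, so the antioxidant chemistry that upsets redox-based assays has little relevance here.

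That leaves geometry, because she measures projected area while fat occupies volume. If fat changes through the number of similarly sized droplets, area follows it nearly proportionally. If every droplet instead shrinks to half its volume, area falls to about 63% of control. Overlapping droplets can compress differences further. This affects the size of the estimate, but reversing its direction would take marked droplet fusion or fragmentation, which I have no particular reason to expect.

So I expect her ratio to follow the true direction of change and give a reasonable, semi-quantitative estimate of its size, possibly somewhat closer to one than the true ratio. With matched vehicle, staining and thresholds, she can proceed as planned and report relative neutral lipid staining per cell.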